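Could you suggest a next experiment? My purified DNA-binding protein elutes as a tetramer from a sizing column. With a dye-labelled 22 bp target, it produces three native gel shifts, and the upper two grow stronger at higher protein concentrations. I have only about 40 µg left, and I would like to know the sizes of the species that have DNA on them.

Native shifts won't reveal mass, so fix your mixtures with a low, titrated dose of glutaraldehyde and run them, unheated, on a cold SDS gel. Image the probe before staining the protein. Don't assume that the detergent removes all DNA just because duplexes react poorly with this fixative. With p53, probe stays on the tetramer and its multiples, letting one lane show each assembly's size and whether it carries DNA. Your protein may differ, so confirm that dye appears at protein bands after fixation but not in unfixed or probe-only lanes.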